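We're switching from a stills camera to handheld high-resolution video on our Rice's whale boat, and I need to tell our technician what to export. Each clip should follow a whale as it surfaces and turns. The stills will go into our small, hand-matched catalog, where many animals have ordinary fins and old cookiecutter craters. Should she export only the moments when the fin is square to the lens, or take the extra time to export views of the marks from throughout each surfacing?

Go through the whole surfacing and export frames wherever a mark can be read, so take your second option. Healed craters on these whales can be prominent from an oblique direction, and they are often the chief means of telling ordinary-finned animals apart. Exporting only the square-on moment would leave that evidence buried in the footage.

Ask your technician to pause on each visible mark and save its clearest views, with no limit on heading or range. She can skip frames in which blur, spray or small size hides the detail. For each animal, collect several directions and both sides where available.

Give every export a rating for focus and contrast. Give those containing the fin a separate rating that also includes its angle and visibility, and never let a bad fin rating veto a clear scar.

At matching, two people must agree, and at least one feature must be conspicuous. An ordinary fin calls for multiple body marks as well. Budget the extra time and have her review each clip from start to finish.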